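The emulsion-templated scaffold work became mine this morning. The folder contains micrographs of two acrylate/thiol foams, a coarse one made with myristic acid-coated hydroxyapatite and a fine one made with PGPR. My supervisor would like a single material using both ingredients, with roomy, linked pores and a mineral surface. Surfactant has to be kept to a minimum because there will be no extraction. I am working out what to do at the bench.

My biggest decision is when the PGPR goes in. Putting everything into the oil together is tempting, but could cost me the emulsion, probably because surfactant changes how the particles wet. Stirring it in at the end preserves stability, yet so small a dose may never open the pores. I will add it between the second and third water portions. In principle, the particles will have settled onto droplets while new interface is still to come.

First I need sieved particles of about 50 nm carrying 17–38 µmol/m² of acid. Coverage equals the fractional thermogravimetric loss from 200 to 600 °C divided by (acid molar mass × specific surface area). I will disperse them at 8.5 wt%, with initiator, in monomers of around 6–7 cP, using the centrifugal mixer for 2.5 minutes at 2,500 rpm.

In another vial I will thin the PGPR, 2.5 wt% of monomer, with its own mass of thiol taken from the recipe. My aqueous phase will be 1% w/v calcium chloride to slow ripening, making up roughly 68% of the total volume and split three ways.

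From here I shake by hand, because a centrifugal mixer that emulsifies with surfactant may fail with particles. Portions one and two each get 25-second bursts until incorporated. Then I add the thinned PGPR, follow with portion three, shake to uniformity and cure.

Afterward I will look for windows in fractured pieces by electron microscopy, stain for exposed mineral with alizarin red, and put cells on unextracted foam. If it is too closed, I can separately reduce particles, risking attachment, or raise PGPR, accepting smaller pores and slightly lower viability.

The mechanism is unconfirmed and experience elsewhere is inconsistent. I will therefore make companion batches with identical PGPR added at the beginning and at the end before trusting this sequence.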